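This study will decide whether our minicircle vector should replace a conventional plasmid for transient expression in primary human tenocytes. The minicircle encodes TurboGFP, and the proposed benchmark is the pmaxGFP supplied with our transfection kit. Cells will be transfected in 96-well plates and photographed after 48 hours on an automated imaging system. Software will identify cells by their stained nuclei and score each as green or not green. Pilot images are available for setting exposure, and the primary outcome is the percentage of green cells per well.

A cell is scored as green only when its signal exceeds background, so the percentage depends on reporter brightness as well as DNA delivery. This holds for a camera just as it does for a flow cytometer. Although the two GFPs are close relatives, substituting TurboGFP for the pmaxGFP reporter lowers both brightness and the positive count. A direct comparison could therefore make us reject a good minicircle.

1. We will first replace the reporter in pmaxGFP with our exact TurboGFP insert, including its translation start context. This construct is the essential benchmark. Both vectors will express the reporter alone, because either position in a bicistronic message reduces expression.

2. Each plate will receive equimolar amounts of the minicircle (A), the new benchmark (B), and unmodified pmaxGFP (C) in separate wells. Wells given a nonfluorescent plasmid will define the threshold, and exposure will be constant. We will repeat the experiment in tenocytes on separate days, since reagent, passage and density can shift results about twofold.

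3. We will calculate within-day ratios for percent positive and for intensity per cell. A/B is the primary comparison and estimates the vector effect. B/C estimates the reporter effect. A/C is their product and will not be used for ranking.

4. If A matches B and both fall below C, we will attribute the shortfall to the reporter insert. If A falls below B, we will test the promoter and intron first.

5. We will inspect intensity histograms for positives that merge with the negative population, which would make the count sensitive to brightness. Any claim about delivery will require an independent measurement, such as plasmid qPCR on isolated nuclei.

Evidence for the reporter effect is limited, and aggregation of the kit GFP is an unproven explanation. We will therefore measure B/C on our own instrument and assume no correction factor.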